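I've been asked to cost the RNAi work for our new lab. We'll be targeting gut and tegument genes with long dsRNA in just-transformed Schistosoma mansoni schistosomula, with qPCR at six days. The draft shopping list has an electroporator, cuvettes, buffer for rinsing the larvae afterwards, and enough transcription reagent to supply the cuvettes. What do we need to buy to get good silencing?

I'd be paying to rinse away what works. Pulsed, rinsed larvae keep nearly all their gut transcripts and half their tegument ones, while soaking alone clears over three quarters. If they get the dsRNA by swallowing it, that makes sense. I need 30 µg per ml of culture, left in for six days, with no pulse. Other labs' results vary, so I'll borrow an electroporator and compare methods on our targets by qPCR, using two batches and irrelevant-dsRNA controls. I'm budgeting for dsRNA now, and buying the machine only if soaking falls short.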